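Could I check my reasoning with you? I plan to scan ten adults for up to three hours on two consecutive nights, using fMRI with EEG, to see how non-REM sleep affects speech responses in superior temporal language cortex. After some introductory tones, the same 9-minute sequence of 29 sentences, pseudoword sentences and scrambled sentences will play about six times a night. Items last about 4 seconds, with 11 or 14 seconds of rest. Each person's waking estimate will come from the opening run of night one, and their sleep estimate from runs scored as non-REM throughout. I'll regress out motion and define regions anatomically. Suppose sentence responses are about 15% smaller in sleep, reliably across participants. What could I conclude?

The logic of comparing speech responses comes from awake listeners hearing fresh sentences, and it relies on the material being equally familiar in each condition. Yours isn't. Your waking estimate is always the first hearing, whereas sleep estimates come from roughly the second to twelfth hearings of an identical sequence. Repetition and predictability reduce superior temporal responses, and a drop of roughly 10 to 30% is plausible without any sleep, enough to cover your whole effect.

The 11 or 14 second rests allow haemodynamic recovery, but they don't erase memory for sentences. Adaptation may be weaker during sleep, but the first hearing is attentive, and others may occur while people are settling. Consistency across participants doesn't help, since everyone shares the order. The pseudoword and scrambled items also repeat, and needn't adapt equally, so subtracting them won't reliably fix this.

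You could conclude that responses are smaller in later, sleeping runs than on first waking exposure, but not that sleep caused the reduction. I would use matched sentence sets counterbalanced across states, or collect waking runs between and after sleep runs and model presentation number alongside state. If equally repeated waking runs still exceed sleeping ones, you have evidence for a sleep effect.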